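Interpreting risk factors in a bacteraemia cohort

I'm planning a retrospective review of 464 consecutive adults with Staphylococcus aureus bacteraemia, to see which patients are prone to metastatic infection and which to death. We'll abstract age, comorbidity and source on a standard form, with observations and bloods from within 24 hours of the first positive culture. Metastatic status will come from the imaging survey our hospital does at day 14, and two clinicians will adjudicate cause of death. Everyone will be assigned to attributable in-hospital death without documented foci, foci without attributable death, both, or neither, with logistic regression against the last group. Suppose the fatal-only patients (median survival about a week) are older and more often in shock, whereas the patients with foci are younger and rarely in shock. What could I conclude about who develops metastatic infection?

Your groups differ in their opportunity to be diagnosed. To have foci documented, a patient generally has to reach the day 14 survey, yet half of your fatal-only patients are dead by about day 7. Their metastatic status is unknown, and early deaths from S. aureus bacteraemia can certainly involve undetected endocarditis or abscesses.

This would be minor if few died before imaging, but here it affects most of the fatal-only group. Nor does it cancel, because age and shock predict early death. Even if foci were equally common in everyone, older, shocked patients with foci would be filed as fatal-only, leaving the documented cases younger and rarely shocked. That is exactly your pattern.

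Using the neither group as reference helps only partly. Those patients mostly survived to imaging too, so comparing them with the foci group describes survivors. It cannot recover the missing patients, and neither can adjudicating cause of death.

You could conclude that age and shock are associated with early attributable death, but not that younger, stable patients are more prone to metastasis, or that fatal and metastatic disease are distinct types. Run a day 14 landmark analysis among patients alive and imaged, comparing those with and without foci, and limit the claim to that population. Classify earlier unimaged deaths as status unknown, use any early echocardiography, CT or autopsy findings, and test assumptions ranging from none to all having foci. Establishing who develops them across the whole cohort would need systematic imaging in the first few days.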